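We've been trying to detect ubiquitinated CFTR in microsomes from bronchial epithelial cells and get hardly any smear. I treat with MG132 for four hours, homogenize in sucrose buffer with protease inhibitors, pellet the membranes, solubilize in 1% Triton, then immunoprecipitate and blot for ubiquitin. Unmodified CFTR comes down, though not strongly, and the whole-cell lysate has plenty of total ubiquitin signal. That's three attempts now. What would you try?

My best bet is that deubiquitinases are stripping the chains during your prep, since neither MG132 nor standard protease inhibitors block them. Add fresh 20 mM N-ethylmaleimide (NEM) and 5 mM EDTA to the harvest wash and every buffer through the IP. Leave out DTT, which quenches NEM, and work cold and quickly.

Next is low CFTR recovery. Only a small percentage is ubiquitinated, so a weak IP may leave the smear undetectable. Start with 1 to 2 mg of protein and a few micrograms of an established antibody such as 24-1 or M3A7, and check the unbound fraction for depletion.

You may also be discarding what you want, because ubiquitinated CFTR becomes Triton-insoluble after proteasome inhibition. Solubilize the membranes in 1% SDS with NEM at 37°C for 15 minutes, then dilute tenfold into Triton buffer for the IP. This also removes associated proteins whose ubiquitin could be mistaken for CFTR's. Aggregates can be lost in the first low-speed spin too, so save that pellet.

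Elute at 37°C, since boiling aggregates CFTR. Run a 3 to 8% Tris-acetate gel, keep the very top, and wet-transfer overnight with no more than 10% methanol. Expect the smear from about 170 kDa upward.

For the next attempt, compare your current prep, the same prep with NEM, and cells lysed directly in SDS with NEM, shearing the DNA before dilution. Include an IgG control and blot the discarded pellets for CFTR. Rescue by NEM alone points to deubiquitination, while rescue only by direct lysis points to losses during fractionation or solubilization.

If all three are blank, enrich ubiquitinated proteins on TUBE beads and blot for CFTR. Endogenous levels may simply be too low, so cells overexpressing F508del CFTR make a useful positive control.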